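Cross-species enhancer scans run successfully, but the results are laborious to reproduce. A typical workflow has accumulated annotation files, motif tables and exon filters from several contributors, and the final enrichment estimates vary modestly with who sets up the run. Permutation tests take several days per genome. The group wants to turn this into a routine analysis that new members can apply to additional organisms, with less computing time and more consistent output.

The best route is a single versioned pipeline with fixed inputs and a cheaper permutation step. The variation most likely comes from differing annotations and filters, so settle those first.

1. Run two contributors' setups on one genome and compare exon lists, motif tables and counts. The first point of divergence shows what needs standardising.
2. Agree on one transcript rule, exon filter, motif set and null model. Record these in a configuration file with annotation releases, checksums and random seeds.
3. Wrap the steps in Snakemake with a container, or Nextflow if the group already uses it. Adding an organism should require only a genome, an annotation and one line in a sample sheet.
4. Profile the permutations, since repeated parsing and string searching are the usual costs. Encode hexamers as integers, use NumPy or Numba lookups, and run batches in parallel. If only labels are shuffled, calculate counts once and reuse them.
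5. Use 100 to 200 permutations for routine enrichment estimates, checking that two seeds agree. Reserve 1,000 or more for borderline P values. For simple composition nulls, expected counts can be calculated directly.

Validate the new version against one trusted full run, and keep a single chromosome with known output as an automatic test. Each run should also report how many exons survive each filter, which quickly exposes a poor annotation in a new organism. For splicing enhancers, also have it flag motif lists that are unusually C-rich or favour amino acids avoided near that organism's exon boundaries, since even a species' own predicted list can distort enrichment.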